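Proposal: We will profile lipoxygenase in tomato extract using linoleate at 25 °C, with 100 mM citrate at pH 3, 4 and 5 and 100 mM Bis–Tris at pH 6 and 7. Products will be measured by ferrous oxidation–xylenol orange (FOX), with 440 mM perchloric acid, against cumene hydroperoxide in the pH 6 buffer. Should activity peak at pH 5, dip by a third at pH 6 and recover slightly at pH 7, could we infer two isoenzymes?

Review: The proposed dip falls exactly where one medium gives way to another, while the calibration stays fixed. If the medium influences how much signal an analyte produces, a series assembled from different media can acquire peaks and valleys that belong wholly to the measurement.

In this case the citrate samples would read high against Bis–Tris standards. Cumene hydroperoxide gives about 60% more signal in citrate at pH 5 than in Bis–Tris at pH 6, and the response rises a little again at pH 7. Constant activity from pH 5 to 7 could thus produce the very shape described, and send the authors looking for an isoenzyme that does not exist.

No such inference is possible yet. The FOX response depends on both buffer and sample pH, even though the acid leaves the final mixtures at almost identical pH. Why it does so is unresolved. Please include five standard curves, each with its own blank, made in the reaction buffers at 100 mM. Use linoleic hydroperoxide if available, since its buffer effects may differ from those of the cumene standard. Subtract no-enzyme controls, convert each point with its corresponding slope, and see whether the dip survives.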